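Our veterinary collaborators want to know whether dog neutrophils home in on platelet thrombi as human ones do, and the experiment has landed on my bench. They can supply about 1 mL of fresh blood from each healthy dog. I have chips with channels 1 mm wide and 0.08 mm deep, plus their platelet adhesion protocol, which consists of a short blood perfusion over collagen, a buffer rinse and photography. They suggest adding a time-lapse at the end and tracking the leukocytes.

A movie taken after that rinse could give me a false species difference. Even healthy human neutrophils become sluggish and stop favoring the upstream direction once blood is removed, despite calcium and magnesium in the buffer. Thrombi apparently have to keep growing under flow to guide them. Halting the pump to save sample would cause the same trouble, so I must budget enough blood to film while it runs.

1. I'll lay down fibrillar collagen at 0.2 mg/mL.
2. I'll request hirudin tubes and medication histories, and use the blood within three hours. Adding 1 µM DiOC6 and 2 µg/mL Hoechst to the tube avoids any wash, though I must confirm that I can recognize canine neutrophils this way.
3. I'll begin at γ = 100 s⁻¹, since higher shear favors downstream rolling. For my width w and height h, Q = γwh²/6 comes to 6.4 µL/min. Half an hour uses 192 µL plus dead volume, which I can afford.
4. I'll give the thrombi about ten minutes to form, then record another twenty with the same blood moving at the same rate.
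5. I'll redraw thrombus boundaries as they expand and sort crawlers from rollers using trajectories and speed histograms.
6. From the crawlers I'll take speed, step direction relative to flow, and the gap between cell center and nearest thrombus edge.
7. For each dog, I'll compare those gaps with the same number of simulated random tracks, equal in length and speed and launched from random spots in the field.

These settings are only a starting point for dogs, and the washout evidence is slim even in humans. I'll run healthy human blood as a positive control and rinse a second canine channel to measure the effect myself. If the dog cells show no direction, I'll verify flow, shear and continued thrombus growth before attributing it to the species.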